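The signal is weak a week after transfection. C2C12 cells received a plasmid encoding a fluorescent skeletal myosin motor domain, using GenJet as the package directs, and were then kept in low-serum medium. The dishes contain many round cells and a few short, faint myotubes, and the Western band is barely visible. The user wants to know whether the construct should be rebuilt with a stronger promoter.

Blaming the construct would be premature, because the packaged procedure can produce this appearance with a good plasmid. It calls for transfecting trypsinized cells in suspension, which impairs later differentiation. Stress from detachment and concentrated polymer is a possible but unconfirmed cause. Plating more cells will not rescue the culture, and neither will transfecting myotubes that have already formed.

The remedy is to deliver the DNA to an undisturbed, nearly confluent layer of myoblasts and induce fusion the same day.

1. Start fresh 35 mm dishes with 300,000 cells each. Allow roughly 36 hours to reach about 95% confluence.
2. Prepare 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM. Rest the tube for 15 minutes at room temperature.
3. Aspirate the dish, add a separate 200 µL of serum-free DMEM, and drip in the complexes. Keep this extra medium out of the tube so that the complexes stay concentrated as they form.
4. Hold at 37°C for 20 minutes. Doubling the exposure or dose offers no clear benefit.
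5. Top up with 2 mL warm growth medium and return the dish to the incubator for 3.5 hours.
6. Wash with PBS. Feed with 2 mL DMEM supplemented with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
7. Renew this medium every day and collect on day 7. Longer culture adds little expression and risks detachment.

To verify the fix, check for long myotubes in brightfield. Score five random fields at identical settings by multiplying fluorescent area by total intensity, and repeat the blot.

Support for these settings is limited to one tagged motor fragment, and 3.5 hours is simply an interval that works. Sample your own construct over several days before deciding to reclone it.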